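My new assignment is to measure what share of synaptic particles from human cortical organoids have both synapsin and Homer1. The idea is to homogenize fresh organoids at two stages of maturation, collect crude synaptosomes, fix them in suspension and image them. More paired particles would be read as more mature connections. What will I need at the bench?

Each spot in my images will be whatever holds together through homogenizing, spinning and fixing. It could be a terminal with its own postsynaptic partner, or unrelated pieces that met in the tube. Simply counting pairs would treat these alike.

I would normally reach for PFA, but it clumps crude mouse synaptosomes even at 1% for 10 minutes in the cold, followed by glycine. Ethylene glycol bis(succinimidyl succinate), or EGS, adds no visible clumps there and allows immunostaining. That is a judgment from appearance, and I can't assume it carries over to human material that has never been frozen.

I'll prepare the glass first, using 1% (v/v) 3-aminopropyltriethoxysilane for 20 minutes at 60°C, then rinsing and drying. Its positive charge should hold the negatively charged particles without a spin.

Next I'll resuspend the pellet in ice-cold PBS and pass it through a 27-gauge needle once. Fixation will be 10 minutes in 2–2.5 mM EGS in PBS. Sucrose/EDTA/Tris buffer lessens aggregation, but Tris uses up EGS, so it stays out of this step. I'll quench in 50 mM glycine, pH 7.0, for 30 minutes at 4°C and leave the suspension on the glass for an hour. With only anecdote behind the attachment, I'll photograph the same fields before and after washing.

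Unfixed, PFA and EGS aliquots at one density in brightfield will show me what fixation adds. They won't exclude aggregates already present, and neither will dilution. Synaptosomes stick together unfixed, increasingly with pelleting and time, so both stages get the same short handling. I'll also dye two portions separately, mix them before processing and count two-color particles, remembering that same-color aggregates go uncounted.

If everything clumps or mixed colors appear throughout, I'll remove more spins and waiting, then repeat. If neither fixative adds clumps or mixed particles, PFA will do. If PFA alone adds them, I'll run the maturation comparison with EGS.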